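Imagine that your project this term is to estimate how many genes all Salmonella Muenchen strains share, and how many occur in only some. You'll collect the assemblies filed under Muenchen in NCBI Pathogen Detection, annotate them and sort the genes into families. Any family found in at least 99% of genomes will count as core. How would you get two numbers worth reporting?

Run SeqSero2 on those assemblies first. Yes, NCBI has already used that program, but for reasons still unclear, about five in every hundred will give you a different serovar, typically Valdosta. Now look at your threshold. A gene absent from that group drops out of your core, while genes peculiar to the group swell your accessory count. So check the disputed genomes for mixed samples, and place them in antigen gene and genome trees before you rename any. Base your main estimate on the genomes that still type as Muenchen.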